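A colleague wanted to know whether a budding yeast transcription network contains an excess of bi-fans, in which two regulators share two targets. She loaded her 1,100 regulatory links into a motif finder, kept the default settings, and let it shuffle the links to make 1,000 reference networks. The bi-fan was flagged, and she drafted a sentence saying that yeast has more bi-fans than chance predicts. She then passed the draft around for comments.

Most people would first raise the number of networks to 10,000. Yet successive shuffles can remain so correlated that even runs of that length contradict each other. She needs at least four independently seeded runs whose count distributions and conclusions match. A mismatch calls for more switching before sampling starts and between saved networks, and a lasting mismatch leaves significance unsettled.

Her sentence may also misdescribe the test. Many finders score bi-fans as a fraction of all connected four-gene subgraphs, which can rise while their number falls. She should calculate both and base "more bi-fans" on the number.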